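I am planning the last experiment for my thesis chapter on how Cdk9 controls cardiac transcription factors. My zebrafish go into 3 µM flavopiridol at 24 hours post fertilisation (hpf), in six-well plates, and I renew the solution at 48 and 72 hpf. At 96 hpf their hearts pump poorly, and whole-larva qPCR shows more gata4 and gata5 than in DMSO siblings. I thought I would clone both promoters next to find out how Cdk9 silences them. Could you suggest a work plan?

Hold off on the cloning until you know which way these genes move in the first hours. Renewing flavopiridol does not ensure that Cdk9 stays inhibited. Phosphorylation of its target, Ser2 of RNA polymerase II, can be back to normal by 96 hpf, with Cdk9 protein raised and gata4 having swung from below control to above it. Poor pumping could reflect earlier damage.

1. Repeat the exposure with enough siblings to sample both groups at 26, 28, 48, 72 and 96 hpf. Freeze one pool for RNA and another for protein each time, using several clutches. The first two collections are the ones most likely to change your conclusion.
2. Run your qPCR on every collection. Probe the matching lysates for phospho-Ser2, Cdk9 and a loading control, plus total polymerase II if an antibody works in fish. Without it, you cannot distinguish altered phosphorylation from altered polymerase abundance.
3. At each age, work out R = normalised phospho-Ser2 in drug ÷ normalised phospho-Ser2 in DMSO. If R dips and then approaches one, suspect adaptation. Count rising Cdk9 only as a supporting clue.
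4. Read the direction from the first RNA samples for which R is well under one. If gata4 and gata5 fall there, Cdk9 more likely supports their expression. The late rise could be rebound even if R never recovers, as can happen to transcripts in cancer cells given other CDK inhibitors.
5. Compare that direction with a cdk9 knockdown or mutant, since flavopiridol has other targets. Blot for the remaining protein, because an unchanged transcript means little if most Cdk9 survives.

The evidence for recovery is limited and comes from whole larvae. It does not establish that recovery causes the rise or occurs in the heart, so cardiac claims need heart tissue. If time runs out, present your result as a possibly compensatory effect of three days' exposure, during which kinase activity may have recovered.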